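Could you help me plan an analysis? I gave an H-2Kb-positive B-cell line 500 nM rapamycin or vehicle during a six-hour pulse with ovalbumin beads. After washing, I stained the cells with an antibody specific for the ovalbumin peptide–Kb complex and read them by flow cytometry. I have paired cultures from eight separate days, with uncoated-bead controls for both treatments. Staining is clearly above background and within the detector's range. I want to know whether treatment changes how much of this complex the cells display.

A paired comparison of drug with vehicle will answer that. Rapamycin complicates interpretation when presentation is inferred from T-cell IFN-γ, because the response can fall even with peptide that needs no processing, possibly through weaker stimulation or drug carryover. Your antibody measures the complex directly on the presenting cell. There is no T-cell response to suppress, so you need no peptide arm to correct for one.

First, gate live single cells consistently, and take the median fluorescence of each sample. Subtract the uncoated-bead background for the same treatment and day.

Next, average any technical replicates, so that each day contributes one drug value and one vehicle value. Calculate ln(drug/vehicle) for each day, and plot the eight values to look for anomalies.

Finally, test their mean against zero with a two-sided t-test. Exponentiate the mean and its 95% confidence limits to obtain a fold change and interval.

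Report that figure, whichever direction it takes, as the effect of rapamycin on surface display of the complex in this line.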